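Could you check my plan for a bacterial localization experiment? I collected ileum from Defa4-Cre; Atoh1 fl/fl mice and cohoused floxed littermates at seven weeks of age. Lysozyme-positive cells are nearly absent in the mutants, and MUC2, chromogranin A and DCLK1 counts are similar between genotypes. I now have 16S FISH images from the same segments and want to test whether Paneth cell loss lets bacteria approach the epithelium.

A hasty analysis would overstate your precision by treating every image as an independent animal. The genotype comparison itself is sound. This cross becomes misleading as a Paneth model in older mice, around six months and beyond, when other secretory lineages are depleted in the small intestine although the colon keeps them. Your mice were seven weeks old and their other lineages are present in normal numbers, so proceed as planned.

1. Code the images so that the scorer cannot see genotype labels.
2. Select well-oriented fields with preserved luminal contents, taken at a consistent distance from the cecum.
3. Measure the gap between the epithelium and the nearest bacteria at regular intervals, and record the fraction of crypts containing signal. Use a nonspecific probe to judge background.
4. Reduce each measure to one value per mouse, then compare genotypes with cage as a blocking factor.

Report the difference with its confidence interval. If bacteria lie closer in the mutants, you can describe that as a consequence of Paneth cell ablation in this model.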